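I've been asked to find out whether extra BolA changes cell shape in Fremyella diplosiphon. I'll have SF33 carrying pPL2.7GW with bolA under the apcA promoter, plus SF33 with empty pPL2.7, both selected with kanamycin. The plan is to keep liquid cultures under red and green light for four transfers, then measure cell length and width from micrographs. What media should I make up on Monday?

I need two batches. The empty-vector strain takes the usual 50 µg/ml kanamycin, but that would lyse the bolA strain, whose ceiling is 3.5 µg/ml. Whether excess BolA or weakened resistance does the killing is unsettled, and the low dose works regardless. One healthy flask won't reassure me, since lysis can take several transfers to appear. I'll spin down a sample each time and look for blue or pink supernatant, then immunoblot against the control to confirm overexpression before imaging. Monday's bottles get 3.5 µg/ml for bolA and 50 for empty vector.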